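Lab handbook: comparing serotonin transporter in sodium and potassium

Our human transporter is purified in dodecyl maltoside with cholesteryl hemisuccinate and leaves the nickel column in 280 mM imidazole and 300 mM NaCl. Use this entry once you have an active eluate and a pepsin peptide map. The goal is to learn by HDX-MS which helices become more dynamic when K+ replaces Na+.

1. Dialyze thoroughly into each ion buffer, holding detergent and lipid constant. Matching the dilutions is insufficient, because imidazole can increase TM10 and TM12/C-terminal exchange in K+ while doing little in Na+.
2. Verify ligand binding before labeling, because damaged protein also exchanges differently.
3. If you prefer dilution, first test dialyzed protein in both ions, with and without pH-matched imidazole at carryover levels. No safe concentration is established.
4. Credit the ion swap only with changes present without imidazole, because real and additive-driven increases can share a peptide.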